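When you compare long-term depression (LTD) between adult and aged rats in CA1 slices, the answer depends on time since slicing. LTD after 900 pulses at 1 Hz is absent at 1–3 hours. At 3–5 hours, aged slices show roughly half the adult LTD or less. By 5–7 hours, both ages show robust LTD and the gap largely closes. The usual hour or two of recovery can therefore leave you with no LTD, and pooling recordings across the day hides the early deficit. Even time-matched groups give different answers in different windows.

Expect this in submerged slices from Sprague-Dawley and Wistar rats aged 3–5 versus 23–27 months, recorded at 25–28°C. Use 2.5 mM calcium with 1.5 mM magnesium. In Sprague-Dawley slices, raising magnesium to 2.5 mM delays LTD until after seven hours, roughly halves it and leaves no age gap.

In Sprague-Dawley slices, weak activation of the NMDA receptor co-agonist site contributes to the early deficit, which 100 µM D-serine removes. Similar LTD later does not mean equal capacity, because in these slices at 5–7 hours, D-serine still boosts only aged LTD, taking it above the adult level.

Why LTD grows with time is not established. Rising resting intracellular calcium is one possible explanation. Slices could be recovering or drifting away from their living state, so neither window can be assumed to represent the intact brain.

These timings are not established for mice, juveniles, other regions, interface chambers, warmer recordings or other induction protocols. There, log and match times anyway, and plot LTD against time since dissection for each group, adding early and late slices if needed. If LTD is robust and flat across your range, keep your usual recovery time. Ordinary time-matched controls that already show LTD are also enough if you only want to test NMDA receptor dependence, since in Sprague-Dawley slices of both ages, 80 µM D-APV blocks this LTD whenever it appears.

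For an age comparison, log dissection as time zero and note when each train starts. Balance those times across ages within each window, including 5–7 hours, since LTD may still be rising then in Wistar slices. Record both ages at 3–5 hours and at 5–7 hours, and analyze and report the two windows separately.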